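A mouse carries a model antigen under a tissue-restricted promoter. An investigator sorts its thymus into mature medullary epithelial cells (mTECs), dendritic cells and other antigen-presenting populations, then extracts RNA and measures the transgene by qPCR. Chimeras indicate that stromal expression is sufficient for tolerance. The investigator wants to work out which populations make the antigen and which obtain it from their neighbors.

The usual approach reads ordinary qPCR signal as antigen expression, but that signal does not identify the RNA strand.

Suppose a population contains S sense copies and A antisense copies across the amplicon. Random primers copy both, as does oligo-dT if both are polyadenylated. PCR turns either cDNA into the same double-stranded product. The signal therefore follows roughly S + A, although only S encodes antigen. A whole population can look positive with S equal to zero, despite pure sorting and DNase treatment.

The promoter does not fix this sum, and chimeras do not measure it. RIP-OVAhi gives signal only in mature mTECs, whereas RIP-mOVA gives it in multiple subsets, including dendritic cells. Antisense plausibly explains the difference, though true expression remains possible. The procedure follows from these points.

1. Because lines differ, survey every relevant population against nontransgenic counterparts. If signal is already restricted, strand testing adds little.
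2. Because stray epithelium brings its own markers, calculate 2^(−ΔΔCt) relative to mature mTECs for both the transgene and an epithelial marker. Carryover predicts similar values, so a large transgene excess argues against it.
3. Because one sum cannot determine two unknowns, make two cDNAs. The reverse primer copies sense RNA, and the forward primer copies antisense RNA. Everything else depends on this separation.
4. Because RNA can self-prime, include enzyme without primer. Switch to tagged primers if this background is substantial.
5. Convert signals to copies using standard curves. With background B, S is the reverse-primed count minus B, and A is the forward-primed count minus B. Report S and S/(S+A).
6. Because this protocol is reasoned and needs local validation, check it by in situ hybridization for sense RNA with cell markers.

Transfer is supported when cells without sense transcript stimulate specific T cells without added peptide.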